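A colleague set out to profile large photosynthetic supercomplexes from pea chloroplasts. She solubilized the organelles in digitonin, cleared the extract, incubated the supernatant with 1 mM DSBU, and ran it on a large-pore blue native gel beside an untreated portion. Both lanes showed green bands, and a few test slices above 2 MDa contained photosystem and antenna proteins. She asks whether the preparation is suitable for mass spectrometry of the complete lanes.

The preparation is suitable, and she can continue as planned. Digitonin recovery becomes a concern when DSBU is applied to chloroplasts before solubilization. The organelles then become hard to extract, and recovering the largest assemblies calls for SDS, with the covalent links holding the subunits together.

Here, DSBU was added to the cleared supernatant. The complexes were already in solution when they met the cross-linker, so it could not have hindered their release from the membranes. Digitonin remains appropriate, as does the ordinary Coomassie-containing gel system. Switching to SDS would needlessly break contacts that had not been covalently fixed and would dismantle the complexes in her untreated reference.

She should slice both lanes identically, digest the slices and plot each protein's iBAQ intensity along the gel. Known subunits should cluster, and the untreated lane will help reveal any shifts caused by DSBU. Proposed new partners are more convincing when interprotein cross-links accompany comigration, although failure to detect a link does not show that two proteins are unassociated.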